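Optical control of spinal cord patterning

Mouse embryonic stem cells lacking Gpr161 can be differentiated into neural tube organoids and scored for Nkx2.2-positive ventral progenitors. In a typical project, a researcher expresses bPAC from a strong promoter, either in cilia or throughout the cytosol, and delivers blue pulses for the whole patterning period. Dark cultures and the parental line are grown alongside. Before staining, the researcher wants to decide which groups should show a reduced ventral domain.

Plan for a reduction in both illuminated bPAC groups. Predicting from location alone overlooks the fact that prolonged cytosolic cAMP production can also inhibit Hedgehog-dependent ventralisation. This expectation rests on limited evidence from human forebrain organoids, so check it in mouse tissue. First apply forskolin throughout patterning, starting at 500 nM. If ventral cells decline, expect the cytosolic cyclase to be active as well. Then subtract the lit ventral fraction from the dark fraction for each construct. Claim ciliary specificity only if a direct comparison of those changes supports it at that dose and duration.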